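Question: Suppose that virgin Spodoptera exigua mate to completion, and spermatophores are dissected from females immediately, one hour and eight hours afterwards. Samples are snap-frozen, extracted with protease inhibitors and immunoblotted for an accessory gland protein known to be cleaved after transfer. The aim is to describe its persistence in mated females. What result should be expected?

Model answer: Breakdown during extraction is the obvious worry, but freezing and inhibitors limit it.

These samples contain a male product exposed to a second animal. Such exposure confuses matters when ingredients or activities must be assigned to one sex, because either could supply them. For that purpose, a male separated five minutes into mating will complete his spermatophore outside the female. Cleavage still occurs there, implicating his own proteases.

Here, however, the question is what happens inside her, so her influence belongs in the measurement. Natural mating followed by timed dissection is correct. Expect the intact band to give way to fragments, and the signal then to fade. If this protein resembles the one characterised example, cleavage should be complete in about an hour, with little detectable by eight. Run the series as planned and report it as persistence within females.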